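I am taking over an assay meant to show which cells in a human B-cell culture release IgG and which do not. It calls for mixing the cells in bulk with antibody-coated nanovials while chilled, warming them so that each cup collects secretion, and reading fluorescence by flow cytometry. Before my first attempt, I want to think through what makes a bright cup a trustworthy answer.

I am assuming that each cup records only its occupant. Chilling doesn't guarantee that, because with these cultures even cups holding IgM-positive cells acquire IgG signal during cold loading. It is probably other cells' IgG, though cross-reactivity could also account for it. Routine washing won't release what the coating has caught, so I have to act beforehand.

The essential move is to give the cells free anti-IgG first. For 244,000 cells in 50 µL, I add 5 µL to make 25 µg/mL. They go unwashed onto ice with roughly 1.4 nanovials each, followed by 1 mL of biotin-free medium and an undisturbed hour.

The same blocker could steal my real signal once the cells are warm. I therefore strain the nanovials and rinse them twice, with 1 mL of wash buffer each time, before rotating them in fresh, blocker-free medium at 37 °C for half an hour. Staining follows on ice.

I expect a lower floor, with some signal left on it. A cup will count as positive when it stands above those holding IgM- or IgA-positive cells in its own sample.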